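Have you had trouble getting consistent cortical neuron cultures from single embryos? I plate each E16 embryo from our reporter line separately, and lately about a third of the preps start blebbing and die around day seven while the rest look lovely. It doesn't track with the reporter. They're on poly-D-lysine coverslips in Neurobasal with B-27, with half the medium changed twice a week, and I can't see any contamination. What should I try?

My best bet is variation in dissection time or plating density, which pooling normally hides.

1. Late embryos may be waiting too long. Hold tissue in ice-cold Hibernate-E, standardise digestion and triturate gently.
2. Sparse cultures often fade around a week. Count live cells for every embryo and plate about 75,000 per square centimetre.
3. Feeding or evaporation can finish off marginal preps. Use equilibrated, glutamate-free medium, change only a third, and fill outer wells with water.
4. Poor coating causes clumping and detachment. Use acid-washed coverslips and rinse off the poly-D-lysine three times.

Next time, record dissection order and viability, and split each embryo across two plates. Paired deaths implicate the prep, while deaths by plate implicate coating or evaporation. If losses continue, try another B-27 lot or astrocyte-conditioned medium.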